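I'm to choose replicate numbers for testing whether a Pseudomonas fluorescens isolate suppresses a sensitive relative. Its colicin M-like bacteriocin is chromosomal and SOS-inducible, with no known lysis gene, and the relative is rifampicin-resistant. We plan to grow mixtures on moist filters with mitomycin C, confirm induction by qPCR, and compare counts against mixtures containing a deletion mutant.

Before estimating variance, I notice that we verify manufacture inside one cell and score an effect on another. A product stranded on the wrong side of a boundary looks inactive, however abundant it is. The chaperone Hsc70 is like that: overexpressed in cells lacking its nuclear import carrier, it stays mostly cytoplasmic and fails to lower the reporter signal of its nuclear target.

Our boundary is the producer's envelope. If little protein crosses it, extra replicates will only make a false negative more convincing.

In P. syringae, inducing syringacin M can give no suppression, probably because it stays inside, whereas drying releases it and suppression follows regrowth. For our isolate that's only a suspicion, so I'll pilot it. I'll grow both mixtures on discs for 16 hours, dry half for 4 hours at about 33% humidity, move them unrinsed to fresh plates, and count at 48 hours. Blotting cell-free washes for tagged bacteriocin should show whether release needs drying. Then I'll set replicate numbers from the scatter under conditions that get the protein out.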